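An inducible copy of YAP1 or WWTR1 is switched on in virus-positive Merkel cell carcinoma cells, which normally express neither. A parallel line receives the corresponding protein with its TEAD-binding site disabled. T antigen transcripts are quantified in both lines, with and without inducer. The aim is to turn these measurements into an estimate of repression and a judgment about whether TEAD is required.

Fold changes multiply, so their logarithms add. Each line's log2(induced/uninduced) contains a common induction effect, G, plus its protein's effect: G + W for wild-type and G + M for mutant. Subtracting gives W − M. Because these mutants can elevate T antigen, M may be positive, making repression look deeper. Its size is poorly established and needs measuring. A parallel, same-vector GFP line supplies G alone. Subtract that from each sum to recover W and M, and test each two-sided. Negative W with nonnegative M supports TEAD dependence.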